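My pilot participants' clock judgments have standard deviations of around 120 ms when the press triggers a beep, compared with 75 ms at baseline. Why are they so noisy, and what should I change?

Some increase is normal because a second event competes for attention, but with a jump from 75 to 120 ms, my first suspicion is that people sometimes report the wrong event. With a 250 ms delay, doing that on about one trial in six would explain the whole increase.

Before changing anything, plot each person's untrimmed errors as a histogram and in trial order, separately for press and beep judgments. Then look for these patterns, likeliest first.

1. A second cluster at the other event's time suggests they are confusing the targets. Use one judgment per block, name it before each trial and on the response screen, and give five to ten practice trials at each switch. This matters most because these mistakes also masquerade as binding, moving each mean inward by roughly the error rate times the delay.
2. A few scattered, huge errors suggest lapses or a scoring problem. Check that errors wrap correctly around twelve o'clock, add breaks, and set an exclusion rule in advance, such as three scaled median absolute deviations from the block median. Exempt reports between the events or near the other one, since trimming can delete real binding.
3. One broad peak suggests divided attention or real variation in binding. Give 15 to 20 initial practice trials, and ask people to fixate the centre and avoid pressing at a preplanned clock position.
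4. Extra spread mainly in beep judgments could be audio jitter, although it would have to be severe to explain this much. Record 50 key clicks and beeps on one microphone, and use wired headphones and a low latency driver if the gap varies by more than a few milliseconds.
5. Errors that drift or widen over time suggest adaptation or fatigue, so add rests and counterbalance block order.

I'd improve the reminders and practice regardless, then pilot another five or six people, asking after each block which event they timed. If the distributions have one peak and remain wide, you can go ahead. At 120 ms, 40 trials give a standard error of 19 ms per person per condition, and 60 give about 15 ms.

Rare mistakes and intermittent binding can look alike by eye. Before calling shifts perceptual, fit each person's trials with a mixture allowing wrong event reports, and compare it by AIC with no shift and with a causal inference model, which allows binding on some trials.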